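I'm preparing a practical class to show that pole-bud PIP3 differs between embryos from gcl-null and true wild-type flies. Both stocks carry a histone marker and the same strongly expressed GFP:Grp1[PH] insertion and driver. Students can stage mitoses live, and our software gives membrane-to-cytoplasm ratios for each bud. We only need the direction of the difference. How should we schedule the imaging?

Unequal sensor dosage is the obvious worry, but your shared insertion and driver address that.

A subtler issue is using an abundant probe across genotypes, since background binding can conceal a loss of target. In torso mutants this sensor lingers at the poles, perhaps on other lipids, and finding the decrease calls for bud ratios tracked to cycle 10 metaphase.

That difficulty arises when an already low signal is pushed lower. Your mutants go the other way. GCL normally degrades Torso in the buds, so removing it raises PIP3, and the rise is already detectable 150 seconds before metaphase.

Ordinary stage-matched snapshots will serve. Have students mount embryos posterior end down and take a 20 µm stack at the same stage in each, roughly two and a half minutes before cycle 10 metaphase. Average the bud ratios per embryo, pool the class's embryos, and compare genotypes.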